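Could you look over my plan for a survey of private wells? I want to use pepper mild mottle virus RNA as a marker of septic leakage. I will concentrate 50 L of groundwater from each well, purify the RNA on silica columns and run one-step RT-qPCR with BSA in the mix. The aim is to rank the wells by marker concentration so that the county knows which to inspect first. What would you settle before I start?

Try T4 gene 32 protein at 25 ng/µL in your mix first. In at least one column-purified source water concentrate, it lowers norovirus Ct by several cycles, whereas BSA alone gains about one at best. Labs report differing results, and your virus and water need their own test. Spike equal target RNA into a difficult well extract and clean water, and run triplicates with and without the protein, alongside unspiked extract and no-template controls. If it restores detection or lowers the extract's Ct beyond replicate scatter, use it for all samples and standards. Otherwise, omit it.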